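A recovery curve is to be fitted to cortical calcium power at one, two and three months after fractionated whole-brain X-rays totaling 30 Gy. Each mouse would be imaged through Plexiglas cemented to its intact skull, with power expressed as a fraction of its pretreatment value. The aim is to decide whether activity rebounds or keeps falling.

Ignoring noise, measured fluctuations equal true fluctuations times an optical factor, g. Hence:

measured power ratio = true power ratio × (g afterwards / g before)².

The curve tracks activity only if g holds steady. Yet X-rays can degrade an implanted Plexiglas window, an unexplained effect known only informally. Unirradiated shams cannot supply the missing factor.

Pretreatment normalization therefore requires first showing that exposed and sham windows stay clear for three months. Since these time points all follow treatment, implant after irradiation instead, monitor clarity, and normalize to separate controls matched for animal and window age.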